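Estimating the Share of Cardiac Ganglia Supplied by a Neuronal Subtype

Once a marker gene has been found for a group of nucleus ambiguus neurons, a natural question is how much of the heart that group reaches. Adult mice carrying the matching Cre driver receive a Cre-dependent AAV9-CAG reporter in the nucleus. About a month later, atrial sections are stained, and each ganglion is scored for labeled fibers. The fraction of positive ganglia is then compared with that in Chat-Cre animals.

This fraction can only be measured in mice that reach the endpoint. Concentrated virus seems to promise complete labeling, but in the ventrolateral medulla it may cause sudden toxicity two to three weeks after uneventful surgery. Dilute the stock, usually tenfold, to 1–2 × 10¹² vg/ml, and place 50 nl at each of three points roughly 300 µm apart along the nucleus. Immunostaining can still reveal the cardiac axons. Because this dose rests on practical experience alone, test each lot for the full month, with daily health checks, before starting the comparison.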